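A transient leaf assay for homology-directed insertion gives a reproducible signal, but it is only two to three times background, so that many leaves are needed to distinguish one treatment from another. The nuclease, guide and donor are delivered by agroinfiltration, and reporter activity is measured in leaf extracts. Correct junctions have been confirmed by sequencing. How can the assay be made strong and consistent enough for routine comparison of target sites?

The best first change is to put the donor on a geminiviral replicon, such as one from bean yellow dwarf virus for Nicotiana benthamiana or tobacco. Amplifying the donor often raises targeting tenfold or more, and regeneration problems do not matter in a leaf assay. It also amplifies any donor leakage, however, so check the source of the background first.

Compare uninfiltrated leaf, donor alone, the full system with a non-targeting guide, and the complete treatment. If the donor reads well above uninfiltrated leaf, remove any promoter and start codon from the reporter so that it requires an in-frame insertion, and add a plant intron to block expression in Agrobacterium. If both read alike, detection is limiting, and switching from GUS or fluorescence to NanoLuc should help. Promoterless fusions need target genes that are well expressed in leaves.

Next, reduce the scatter. Put the nuclease, guide and donor on one T-DNA, with a constitutive firefly luciferase outside the replicon for normalisation. Use two comparable, nearly expanded leaves on plants four to five weeks old. Infiltrate at an OD600 of 0.2 to 0.4 in 10 mM MES, 10 mM magnesium chloride and 150 µM acetosyringone. Run a pilot from days three to six and choose a harvest time before any necrosis. Include a reference target and a negative control on every leaf, rotate their positions, and pool three or four discs per patch. Start with six plants and analyse log ratios within leaves.

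If the signal remains weak, try an intron-rich Cas9 fused to a 5' exonuclease, such as herpes simplex UL12 or T7 exonuclease. These fusions promote the end resection needed for insertion and are also the best alternative if the replicon causes damage. With a donor released from the T-DNA by flanking guide sites, a U6 promoter outside the right arm, reading back through the insert, may also help, possibly by opening the duplex. The gain depends on placement and may vary by locus, so compare it with a left-end forward U6 and a promoterless donor before adopting one design for all sites.

When ranking sites in different genes, remember that reporter output reflects expression as well as insertion frequency. Give each donor its own no-guide control, measure indels at each site, and confirm the leading candidates by junction ddPCR.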